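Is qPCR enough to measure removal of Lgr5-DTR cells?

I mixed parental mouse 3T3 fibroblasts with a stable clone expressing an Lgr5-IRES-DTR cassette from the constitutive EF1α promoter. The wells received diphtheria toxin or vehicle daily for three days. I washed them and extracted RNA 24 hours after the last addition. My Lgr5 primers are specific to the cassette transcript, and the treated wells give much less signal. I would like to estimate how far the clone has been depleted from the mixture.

Yes, ordinary relative qPCR suits this experiment.

Transcript abundance reflects both the number of expressing cells and the amount each one makes, so it misleads when survivors increase their output. That can happen in the stomach corpus of Lgr5-DTR mice. After three daily doses, Lgr5 can remain at control levels despite almost total chief cell loss, apparently because stromal R-spondin 3 induces the native gene in surviving cells. There, you confirm ablation by counting cells stained for gastric intrinsic factor. That observation rests on limited evidence and varies among labs, so anyone moving into mice should compare the two readouts.

Your transcript, however, comes from EF1α. It lacks the native Wnt-responsive control of Lgr5, and the parental cells have no cassette to switch on. You can therefore proceed normally.

1. Treat the RNA with DNase and include reactions without reverse transcriptase, since integrated cassette DNA could amplify.
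2. Confirm that the target and reference primers amplify with efficiencies near 100%, and that the reference is stable across treatments.
3. For each well, calculate ΔCt by subtracting the reference Ct from the cassette Ct.
4. Subtract the mean vehicle ΔCt to obtain ΔΔCt. The relative signal remaining is 2^(−ΔΔCt).
5. Estimate depletion as 1 − 2^(−ΔΔCt), and report the spread across independent cultures.
6. Run parental cells alone and a few known mixtures to establish background and the linear range. Report any sample below that range as a bound.

Because the reference RNA comes from both cell types, this estimates the reduction in the clone's share of the culture. Add a total cell count if you need absolute numbers. With those routine controls in order, you can read your lower signal as depletion of the clone.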